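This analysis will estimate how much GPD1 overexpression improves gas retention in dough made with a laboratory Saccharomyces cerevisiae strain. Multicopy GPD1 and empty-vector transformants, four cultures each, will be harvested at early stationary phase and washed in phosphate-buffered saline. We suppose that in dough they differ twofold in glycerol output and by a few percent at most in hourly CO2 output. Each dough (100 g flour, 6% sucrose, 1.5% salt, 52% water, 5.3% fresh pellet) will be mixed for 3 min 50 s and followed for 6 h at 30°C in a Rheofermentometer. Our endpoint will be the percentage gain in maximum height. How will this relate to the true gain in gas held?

The Rheofermentometer follows a weighted piston resting on dough confined in a basket. Since the cross-section is fixed and the liquid and solids barely change volume, the rise measures added gas volume. Glycerol may soften the dough, but once it meets the walls it cannot trade height for width, and any extra expansion that softening allows is real gas held.

If retention did not improve at all, could faster gas production still give you a taller dough? It could, but a difference of a few percent in CO2 output should move height by a few percent at most, and less once leakage limits the rise. That matters only if your gain is similarly small, and the instrument's gas production and retention curves will show it.

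The other concern is that your dough weighs about 165 g, roughly half the usual load. If it initially fails to span the basket, some early expansion will go sideways and be missed, somewhat inflating the percentage gain. Pressing equal masses out to the walls before starting removes most of that offset.

The percentage gain in maximum height should therefore approximate the true percentage gain in peak gas volume held, with little systematic bias. Use the rise from the starting position, as the instrument normally reports it, and show total CO2 alongside. A gain well above a few percent can reasonably be attributed to better retention, while no improvement would give nearly overlapping height curves.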